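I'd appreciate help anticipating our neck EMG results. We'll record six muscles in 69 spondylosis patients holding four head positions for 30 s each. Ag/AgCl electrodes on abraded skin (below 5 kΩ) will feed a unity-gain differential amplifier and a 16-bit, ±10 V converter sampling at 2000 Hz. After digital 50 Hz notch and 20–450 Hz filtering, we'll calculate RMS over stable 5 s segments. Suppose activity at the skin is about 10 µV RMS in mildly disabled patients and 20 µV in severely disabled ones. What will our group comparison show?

Imagine the groups come out alike, although impedances were good and the filtered traces showed no hum or drift. Working backwards, clipping is an unlikely cause, because electrode offsets are tiny against ±10 V, and your 20 Hz cutoff removes slow drift. What those checks cannot show is whether the converter ever resolved the signal.

A 20 V span divided into 65,536 levels gives steps of about 305 µV. At unity gain, your 10 and 20 µV signals are only about a thirtieth and a fifteenth of one step. If the electronics are quiet, a channel will mostly sit on one code, flickering when its offset drifts near a boundary. Filtering can make that flicker resemble EMG, but its RMS will depend heavily on the offset.

If there is enough noise to keep the codes changing, quantisation alone contributes about 88 µV RMS, or roughly 58 µV after your bandpass. Adding the signals in quadrature gives about 59 and 61 µV, and the electronic noise narrows that gap further. Digital gain afterwards would enlarge signal and noise equally.

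Your comparison will therefore most likely show little or no group difference, with RMS dominated by the recording system, despite a true twofold difference. Before recruiting, add low-noise analogue gain of about 1,000, with AC coupling ahead of the main gain stage and an anti-aliasing filter. Each step then represents about 0.3 µV at the skin. Confirm that shorted inputs read around 1–2 µV RMS and that injected 10 and 20 µV signals are recovered correctly.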